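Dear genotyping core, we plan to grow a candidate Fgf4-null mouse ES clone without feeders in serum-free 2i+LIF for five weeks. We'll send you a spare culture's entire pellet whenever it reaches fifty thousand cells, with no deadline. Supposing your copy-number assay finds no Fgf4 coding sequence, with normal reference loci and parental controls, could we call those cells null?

Extended culture of a mutant in its parent's defined medium can undermine work that depends on yield or timing. Fgf4-null cells in particular can slow severely in serum-free 2i+LIF despite MEK inhibition, for reasons unknown. That is why working stocks are maintained with 10% fetal bovine serum, removed at least a day before experiments.

Your culture may well slow, but your question concerns only its DNA. Slow division cannot make an intact gene read as absent beside normal reference loci, and you will harvest by cell number. So yes, that result would show that the cells are null. Grow this culture as planned and send the pellet frozen.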